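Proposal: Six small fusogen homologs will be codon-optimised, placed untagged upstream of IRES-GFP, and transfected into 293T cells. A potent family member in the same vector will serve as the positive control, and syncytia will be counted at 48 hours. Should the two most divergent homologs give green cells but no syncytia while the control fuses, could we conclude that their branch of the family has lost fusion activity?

Review: The proposed inference rests on an absence, observed in a construct carrying more than the gene under test and validated only with a powerful relative. Such a control has activity to spare. It can succeed in a format that leaves weaker proteins undetectable, and a functioning marker doesn't close that gap.

The divergent homologs could be just such proteins, so a branch that fuses modestly might be credited with an evolutionary loss that never occurred.

Specifically, IRES-GFP can conceal a weak fusogen even with no tag and visible fluorescence. The evidence is qualitative and the cause unknown, but the proposed conclusion would not be safe. Please express all six untagged and alone on their transcripts, in one backbone, for the primary calls. Any negatives from the reporter vector should be retested this way before tags are added. Compare formats at 18 and 48 hours, alongside empty vector and the control. Report a reproducible disagreement as fusogenic with construct-dependent detection. If both formats fail, report no detectable fusion under these conditions, then examine expression and surface delivery.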